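Can driving a process harder make less of what you want? A peptide coating can guide orderly regrowth of tooth enamel in artificial saliva. In a strongly supersaturated mineral solution, it can acquire only a disordered crust, probably because spontaneous precipitation takes over.

Yeast geneticists multiply a repeated gene by nicking the DNA at both ends of the array. Making both nicks strong can yield fewer copies than leaving one weaker, possibly because coincident breaks defeat repair. Each process has an optimum below full force.

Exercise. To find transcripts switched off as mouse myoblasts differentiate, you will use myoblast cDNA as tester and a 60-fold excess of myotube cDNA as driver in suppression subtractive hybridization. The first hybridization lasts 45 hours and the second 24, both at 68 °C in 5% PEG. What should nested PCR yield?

Solution. The first incubation sits at an extreme, where gains can turn into losses. Its length matches the supersaturation or nick strength, and hybrids carrying both adapters match the ordered enamel or added copies. Those hybrids form from single strands surviving into the second incubation, by which time annealing has almost stopped. Expect no library, even if many genes are switched off.

The analogy suggests backing off, and 8 hours does work, with weaker enrichment. This system also offers a better option. Exceeding about 18 hours is profitable if you then raise PEG to 15%, which concentrates the remaining strands. Do so on combining the samples, without denaturing, and allow the full 24 hours.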